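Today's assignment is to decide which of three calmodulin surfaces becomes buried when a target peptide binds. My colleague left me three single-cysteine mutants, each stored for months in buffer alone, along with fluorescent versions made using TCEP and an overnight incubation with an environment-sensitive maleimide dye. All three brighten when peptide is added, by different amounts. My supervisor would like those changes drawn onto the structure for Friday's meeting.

That drawing assumes each signal comes from its intended residue. If a mutant stayed disulfide-linked despite TCEP, the long incubation could have decorated its lysines, and it might brighten anyway. I will check every stock on a nonreducing gel, comparing no treatment, TCEP and 10 mM DTT for 30 minutes, because variants can differ. Using whichever condition yields monomer, I will reduce, desalt and promptly relabel for two hours at fivefold dye excess. A position goes on the figure only after peptide mapping finds the dye confined to its cysteine.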